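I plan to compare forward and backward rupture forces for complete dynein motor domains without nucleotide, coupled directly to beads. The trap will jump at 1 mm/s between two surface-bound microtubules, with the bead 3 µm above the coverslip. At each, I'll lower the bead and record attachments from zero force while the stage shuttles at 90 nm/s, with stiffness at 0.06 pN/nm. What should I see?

A fast movement shortly before a measurement catches my eye, because a bond that has been yanked may behave differently afterwards. Trap jumps can give dynein's isolated stalk and binding domain a directional bias that gentle pulling doesn't, perhaps owing to the surge in loading rate.

For that to happen, though, the protein must be attached to the filament during the jump. Yours is tens of nanometres long and will be micrometres away. Each bond you measure forms later and is loaded only by the stage, at a nominal 5.4 pN/s.

Keep the jumps and run it as written. Expect a weaker grip forward, toward the minus end, with ruptures at roughly 1.6 pN, against 2.7 pN backward.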